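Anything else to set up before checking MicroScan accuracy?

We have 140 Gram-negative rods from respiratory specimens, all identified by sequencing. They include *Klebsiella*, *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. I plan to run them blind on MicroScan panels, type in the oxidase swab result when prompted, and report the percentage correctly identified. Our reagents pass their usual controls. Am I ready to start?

Best answer: Check your swabs on *S. maltophilia* first. Some oxidase products read it as positive, and that entry alone can make MicroScan name another non-fermenter. Clear-cut controls won't expose this.

Test two manufacturers' products on the standard controls and ideally ten or more confirmed *S. maltophilia* from outside your collection. Prefer whichever reads these isolates negative while detecting positive controls. Confirm suspect positives with the other product, let the better-verified one settle disagreements, and recalculate with unchanged wells. Keep positives that both confirm. Evidence is limited, so record your own disagreement rate.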